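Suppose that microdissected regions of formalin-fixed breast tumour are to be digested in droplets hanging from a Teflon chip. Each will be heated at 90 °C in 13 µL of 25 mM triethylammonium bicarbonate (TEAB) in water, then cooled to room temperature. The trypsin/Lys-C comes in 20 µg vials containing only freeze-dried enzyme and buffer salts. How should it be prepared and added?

Heat damage to the enzyme can be dismissed, since the droplets cool first.

A late addition does, however, bring along everything in its formulation, and ingredients that help in one vessel may hinder in another. In hanging droplets, the detergent dodecyl maltoside can reduce protein identifications even when added after heating. Nobody knows why, and findings vary between laboratories, so anyone using an enzyme mix that contains it should check against a detergent-free one.

That penalty requires detergent to enter the droplet. Here neither the vial nor the buffer supplies any, so there is nothing to remove or test.

Prepare the enzyme in the ordinary way, diluting it in the digestion buffer to 5–10 ng/µL. Add 2.5 µL per droplet and digest at 37 °C for one hour. The tissue thus stays in plain 25 mM TEAB throughout.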